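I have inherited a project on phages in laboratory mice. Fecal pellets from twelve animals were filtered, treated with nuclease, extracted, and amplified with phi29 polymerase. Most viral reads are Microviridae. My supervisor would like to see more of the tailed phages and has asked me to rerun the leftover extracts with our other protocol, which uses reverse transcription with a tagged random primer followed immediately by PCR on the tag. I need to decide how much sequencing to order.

I should budget for Microviridae staying about as dominant as they are now. Dropping phi29 sounds helpful because it favors small single-stranded circles, but reverse transcriptase copies DNA too. Single-stranded genomes can accept primers while duplexes stay closed, and leftover tagged primer can supply the second tag during PCR. That explanation is untested, but I cannot count on the missing second-strand step to exclude them.

Carryover is at most the primer concentration times the transferred volume, divided by the PCR volume. For us, 2 µM × 5 µl / 25 µl gives 0.4 µM, which is plenty.

If Microviridae take nine tenths of viral reads, a million reads from other viruses will require ten million viral reads. The rerun may therefore buy us nothing.

The evidence is thin, comes from human stool, and is mixed across labs, so I will pilot a few extracts and compare each mouse with itself, with and without Microviridae. Agreement could reflect shared bias. To learn their real abundance, I will run quantitative PCR on unamplified extract.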